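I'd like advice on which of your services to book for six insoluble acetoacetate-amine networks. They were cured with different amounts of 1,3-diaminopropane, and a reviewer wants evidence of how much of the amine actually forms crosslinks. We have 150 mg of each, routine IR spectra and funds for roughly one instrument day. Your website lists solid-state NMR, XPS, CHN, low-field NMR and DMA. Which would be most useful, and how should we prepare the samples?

I'd book carbon-13 solid-state NMR for the day and add CHN on all six, which is usually inexpensive. CHN on extracted samples gives the bound diamine, assuming no other nitrogen source, but bound doesn't mean crosslinked. Besides bridging (two enamines) or dangling (one), 1,3-diaminopropane can probably close onto its own enamine, especially when in excess, giving a six-membered aminal that links nothing. NMR should therefore measure both forms. In moles, diamine reacted with two acetoacetates is enamine plus aminal minus bound diamine.

Quantitative spectra take hours each, so plan on your lowest, middle and highest amine loadings, and use those to calibrate the IR for the rest. Ask for multiple cross-polarisation or fully relaxed direct excitation, because routine cross-polarisation intensities aren't quantitative. Add dipolar dephasing to distinguish any quaternary aminal carbon, expected around 65 to 75 ppm, from polyol signals. In your IR, an ester band near 1739 cm⁻¹ growing at high loading without the ketone near 1714 suggests aminal, though backbone esters can mask it.

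To prepare the samples:

1. Keep 30 mg of each untouched and weigh the remainder.
2. Extract it at room temperature for two days in dry THF or another good swelling solvent, changing the solvent twice. Avoid heat, acid and water, which encourage exchange or hydrolysis. Weigh it swollen, for an independent ranking of crosslinking.
3. Dry under vacuum at about 40 °C to constant mass. Record the gel fraction, which is useful evidence in itself, and rerun the IR.
4. Grind glassy samples cold, or chop rubbery ones finely, and store them sealed and dry.
5. Allow 5 to 10 mg for duplicate CHN and about 80 mg for a 4 mm rotor. The NMR material is recoverable.

Please send the formulations, approximate Tg values and some starting acetoacetate to help with assignments. Report the result with its uncertainty, since it combines several measurements and includes loops as well as true bridges.

If the reviewer means mechanically effective crosslinks, or your networks are soft rubbers, double-quantum low-field NMR is the better booking. Run well above Tg, it separates network from dangling and soluble material and could cover all six. DMA gives crosslink density from the rubbery modulus, but needs intact, regular specimens. I'd skip XPS, which sees only the outer few nanometres.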